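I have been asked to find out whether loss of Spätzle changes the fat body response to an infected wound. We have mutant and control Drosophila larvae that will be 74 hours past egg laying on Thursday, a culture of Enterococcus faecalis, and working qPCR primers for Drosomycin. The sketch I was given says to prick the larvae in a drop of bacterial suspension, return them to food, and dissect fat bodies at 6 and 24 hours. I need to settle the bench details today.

These larvae are pressurized, and they would be pierced in an aqueous drop. Gut and fat body regularly burst out under those conditions, so I would be damaging the tissue I need. I cannot count on steady hands or a sharper needle to prevent that. Puncturing under mineral oil keeps the organs in.

I will rinse the larvae, dip them briefly in bacteria at OD600 10 in PBS, and move them into 50 µL of oil on about eight parafilm sheets. The coating still infects there. I will prick the side of abdominal segment 7 or 8 with a tungsten tip of about 1 µm. Sterile-wounded and unwounded controls go straight into clean oil, for both genotypes and times. Every group stays in oil on ice for ten minutes before feeding.

The oil's advantage is a bench observation without measured rates, so I will first pilot extrusion and overnight survival. I will discard larvae with protruding tissue, require a melanized clot in wounded animals, and confirm infection by host-normalized 16S rRNA against uninfected larvae.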